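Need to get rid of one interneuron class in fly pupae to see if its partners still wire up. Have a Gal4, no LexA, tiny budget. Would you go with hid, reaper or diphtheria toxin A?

I'd go with hid, and use a stock carrying both UAS-hid and UAS-reaper if you can get one, since neurons that resist either alone often die with both. Reaper alone would be my last choice. Diphtheria toxin A blocks translation and doesn't depend on the cell's readiness for apoptosis, but even slight leak can make stocks sick or kill other cells, so keep it as the fallback, preferably in an attenuated form. Stock center flies or a neighbor's spares will do, and you don't need LexA.

First cross your Gal4 to UAS-mCD8-GFP and look at larvae and early pupae. You want expression at least a day and a half before wiring, because killing and clearing neurons with hid can take days, and their remnants may still provide contact cues. If it comes on after the larval stages, gives that lead and is reasonably specific, just run the cross at 25C. If it's on earlier or the cross is lethal, add tub-Gal80ts, raise at 18C and shift to 29 or 30C. Allow an extra half day or so for Gal80 to lose its grip, which may mean shifting during third instar. Collect white prepupae for staging, and remember that development takes about twice as long at 18C as at 25C.

The lag will vary with cell type and driver, so pilot the kill on five to ten brains before, during and after the wiring window, because absence in adults doesn't tell you the cells went in time. Include UAS-mCD8-GFP and compare the signal left in the neuropil with same-stage controls, but confirm with an antibody to a class marker if one exists, since a sick cell can lose GFP and still be there. Cleaved Dcp-1 staining helps catch the deaths. Check that an early kill leaves the neuropil intact. If cells survive, try 29C or two copies of the effector before moving to the toxin.

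To see the partners, use an antibody or a direct promoter fusion, because any UAS reporter will follow your Gal4, and a second Gal4 would kill the partners too. Run Gal4-only and effector-only controls through the same temperatures. If the driver turns out to start only shortly before contacts form, or after, changing effectors is unlikely to fix that, and you'll need an earlier driver to test initial wiring.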